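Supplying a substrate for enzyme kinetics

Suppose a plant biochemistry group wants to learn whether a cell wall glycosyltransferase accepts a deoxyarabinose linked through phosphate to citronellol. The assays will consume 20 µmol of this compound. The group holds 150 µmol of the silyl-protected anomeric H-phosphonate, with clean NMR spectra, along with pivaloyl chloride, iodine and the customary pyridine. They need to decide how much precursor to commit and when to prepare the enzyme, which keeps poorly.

Both decisions depend on keeping phosphorus attached to the sugar. Pyridine can displace the activated phosphorus group from such a reactive anomeric centre, diverting much of the stock into an N-glycosyl pyridinium salt. Plan both stages around the hindered base 2,6-lutidine.

Stir the dried precursor with five equivalents of citronellol in dry lutidine, then add 2.5–4.5 equivalents of pivaloyl chloride. Allow about 22 hours at room temperature, judging completion by ³¹P NMR. Oxidise for one hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water, quench with buffered thiosulfate and purify.

Simple primary alcohols give about 40%, but terpenols can give nearer a quarter. On that cautious figure, 80 µmol of precursor supplies 20 µmol before deprotection losses, so reserve about 120 µmol. These estimates rest on a single sugar, and the remaining stock is best spent on a pilot reaction. Look for a phosphorus signal near −2 ppm and retained coupling to the anomeric proton. Prepare the enzyme only once the deprotected substrate is in hand.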